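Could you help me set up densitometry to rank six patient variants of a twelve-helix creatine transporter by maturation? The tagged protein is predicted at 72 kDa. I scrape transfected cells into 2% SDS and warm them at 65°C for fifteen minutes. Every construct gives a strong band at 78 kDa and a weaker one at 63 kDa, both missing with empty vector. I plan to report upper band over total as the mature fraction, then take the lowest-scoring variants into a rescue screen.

Establish what the upper band is first, because your ratio may measure aggregation in the tube. Even at 65°C, SDS extraction can turn most of a multipass protein into a sharp band about a quarter above the monomer. Your 63 kDa band could be the glycosylated monomer, since these proteins often run fast.

1. Split a wild-type harvest and process half as before.
2. Freeze-thaw the remainder with protease inhibitors and pellet membranes at 100,000 g for 30 minutes at 4°C.
3. Extract overnight at 4°C in buffered saline with 1% dodecyl maltoside and inhibitors, then spin again.
4. Leave the supernatant in reducing SDS sample buffer overnight at room temperature, and run both preparations together.

If harsh handling strengthens the upper band at the lower band's expense, it is probably aggregate. If it persists unchanged, it may be a real modified form.

Next, assign glycoforms with Endo H and PNGase F, using gentle extract denatured at 37°C and a mock digest. Then prepare every variant gently and rank by Endo H-resistant monomer divided by total monomer.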